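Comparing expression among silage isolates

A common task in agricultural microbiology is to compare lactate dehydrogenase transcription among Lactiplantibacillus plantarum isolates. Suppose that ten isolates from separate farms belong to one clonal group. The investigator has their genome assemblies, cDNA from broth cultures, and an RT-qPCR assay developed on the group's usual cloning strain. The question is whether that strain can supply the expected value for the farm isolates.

Close kinship is not enough to justify this choice. Clonality describes the core genome, whereas restriction-modification systems often lie on mobile elements. These systems destroy foreign DNA and methylate the host's own, occasionally altering transcription. Selecting a strain for easy cloning can thus select one with atypical expression.

Group B Streptococcus illustrates the problem. Some 90% of its CC17 lineage carries SagCOH1II, which hinders transformation and increases nanR transcription. The readily transformed BM110 lacks the system and expresses nanR as weakly as a mutant deleted for it.

Of the following steps, the first has the greatest bearing on the result.

1. Audit the reference. Compare its intact restriction-modification genes with those of the clonal group, noting any common system that is missing or disrupted.
2. Type the isolates. Establish carriage from assemblies or by PCR, then treat genomic DNA with an enzyme blocked by the corresponding methylation. Only noncarrier DNA should be digested.
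3. Inspect the promoter. Look for the recognition motif directly upstream of the target, confirming modification by methylation-aware sequencing if needed.
4. Estimate the number of carriers. Among n independent isolates at prevalence p, expect n × p. A prevalence of 0.8 would imply eight of ten.
5. Measure the difference. Dilute cDNA serially from a carrier and a noncarrier before adopting working dilutions. At full efficiency, F times as much transcript lowers Cq by log2(F) cycles.
6. Analyze by carriage. Include both controls in all runs, and compare normalized values with each isolate as one replicate. Noncarriers that fail to cluster with a noncarrying reference point to another cause.

The streptococcal example does not predict how lactate dehydrogenase will respond. Methylation may increase expression, reduce it or leave it alone. Where reference and isolates have the same active systems, this source of bias is absent.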